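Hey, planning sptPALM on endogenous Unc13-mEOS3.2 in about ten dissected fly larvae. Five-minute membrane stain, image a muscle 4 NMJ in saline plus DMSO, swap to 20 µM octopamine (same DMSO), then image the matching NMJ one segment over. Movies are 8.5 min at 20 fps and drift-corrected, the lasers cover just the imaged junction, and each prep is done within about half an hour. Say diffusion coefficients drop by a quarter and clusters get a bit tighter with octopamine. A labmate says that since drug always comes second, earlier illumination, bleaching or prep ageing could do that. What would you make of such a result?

Let's follow an Unc13 molecule. It starts green, gets converted to red, gives us a short track and bleaches. If we filmed one junction twice, we would deplete that pool and might change which molecules we sampled. But our lasers cover only the first junction, and the second is a segment away on different motor neurons. It starts with a fresh pool and gets the same light during its own movie, so bleaching and photodamage have little way to carry over.

What our molecule does experience is perhaps ten to fifteen extra minutes in saline after staining. Ageing would have to cut mobility by a quarter in that interval. Larval NMJs routinely function well beyond half an hour, so that is possible but unlikely.

Finally, tracks become numbers. Could a settling prep inflate the first movie's diffusion? Even a micron of drift over 8.5 minutes is only about 0.1 nm per frame, and we correct it anyway.

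So, if it is consistent across larvae, we'd read this as octopamine reducing Unc13 mobility and modestly tightening its clusters. A few preps with DMSO in both rounds would answer your labmate directly, and we'd expect little change in them.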